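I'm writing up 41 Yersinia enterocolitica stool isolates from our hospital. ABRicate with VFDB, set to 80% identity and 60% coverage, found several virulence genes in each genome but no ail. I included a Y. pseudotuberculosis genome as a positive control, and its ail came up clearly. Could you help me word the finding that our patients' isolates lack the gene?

Trusting negatives once a control passes is standard practice, but your control is the wrong species. This screen can detect Y. pseudotuberculosis ail and other virulence genes while missing every Y. enterocolitica carrier, probably because the reference is too divergent.

Rerun it unchanged on a known ail-positive Y. enterocolitica, such as a confirmed biotype 4 strain. No hit means your negatives tell you nothing. Then annotate your assemblies with Bakta and verify candidates by alignment to Y. enterocolitica ail. Until that is done, describe carriage as undetermined.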